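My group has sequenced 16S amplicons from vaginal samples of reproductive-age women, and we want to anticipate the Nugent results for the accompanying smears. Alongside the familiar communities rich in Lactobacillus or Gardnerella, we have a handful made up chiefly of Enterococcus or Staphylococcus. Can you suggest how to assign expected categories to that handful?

Put them down as most likely 0–3. Tallying morphotypes points to an intermediate score because lactobacilli appear to be missing, but that usually overshoots what readers report for these two communities by one category.

Keep a separate group for each dominant genus, and let paired smear observations guide its prediction. Since support comes from uncommon communities in nonpregnant US women, verify it locally by tabulating blinded scores for each group, counting both participants and specimens. Some slides will score higher, and the low ones demonstrate neither health nor Lactobacillus dominance.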